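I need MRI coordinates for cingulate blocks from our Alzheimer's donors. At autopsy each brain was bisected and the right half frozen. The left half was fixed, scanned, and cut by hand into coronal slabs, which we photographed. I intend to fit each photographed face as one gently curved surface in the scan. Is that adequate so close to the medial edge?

You scanned and sliced a single hemisphere, so one surface per face is appropriate. Cingulate blocks become troublesome when a slab contains both hemispheres, which can apparently slide past each other after imaging and end up at different MRI depths. That calls for two masked fits and a blend. Your specimen has no second half to move against.

Go ahead with one mask covering the specimen. Match the grayscale photograph at MRI resolution using modality independent neighborhood descriptors, first rigidly, next with a 3D affine, and then with in-plane shifts at some 32 control points interpolated by Gaussian radial basis functions. Close by adjusting depth and in-plane shifts jointly. A lone hemisphere still bends, so give it roughly 7 mm of latitude in depth.

Look at the gray-white contour along the cingulate after each stage, and revisit depth if the folds differ in pattern. Confirm that the Jacobian shows only mild stretching, and estimate your error from landmarks kept out of the fitting.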